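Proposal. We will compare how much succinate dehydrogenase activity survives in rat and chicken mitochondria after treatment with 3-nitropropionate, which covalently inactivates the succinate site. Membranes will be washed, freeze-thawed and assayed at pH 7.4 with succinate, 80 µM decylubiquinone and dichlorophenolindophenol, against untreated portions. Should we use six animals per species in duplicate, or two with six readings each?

Review. Before counting replicates, I asked whether any assay ingredient contests the inhibitor's site, since rivals for one place diminish each other's apparent effect. In frog eggs, one potassium channel subunit can mask another that works well alone, though the reason for its advantage is unknown. With carboxamide fungicides, added quinone competes for the pocket and understates potency, which no amount of replication repairs.

That requires a site still open to both contenders. Your inhibitor acts elsewhere on the enzyme, and is covalently attached, with the excess washed away, before any decylubiquinone arrives. There is nothing for the quinone to displace.

Keep the dye assay, and use six animals per species in duplicate, because repeated readings cannot reveal variation between animals. Express each treated rate as a fraction of its own untreated control, and compare those fractions.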